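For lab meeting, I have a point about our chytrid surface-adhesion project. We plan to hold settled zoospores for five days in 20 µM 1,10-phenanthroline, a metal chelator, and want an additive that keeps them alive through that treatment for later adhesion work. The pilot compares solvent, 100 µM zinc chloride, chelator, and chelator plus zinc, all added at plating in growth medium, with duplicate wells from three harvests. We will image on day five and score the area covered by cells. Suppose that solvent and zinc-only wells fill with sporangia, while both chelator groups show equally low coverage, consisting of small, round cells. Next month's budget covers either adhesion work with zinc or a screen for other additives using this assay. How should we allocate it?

The tempting reading is that zinc failed, so we should screen for something better. But what separates a full well from a sparse one? The controls have had five days to enlarge, form sporangia and release more zoospores. Coverage mostly reports that growth, whereas we want survival. A living, arrested cyst and a dead one can both be small and round and cover the same area.

So the two chelator groups could look identical with both dead, both alive, or only the zinc group alive. The last would be exactly the success we wanted, and this assay would score it as failure. Three harvests make the coverage result reproducible without separating those possibilities.

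Could zinc itself be toxic? The zinc-only wells fill, so I can drop that, although the zinc complex of phenanthroline might behave differently. Could there be too little zinc? A fivefold excess should occupy much of the chelator unless the medium binds most of the metal. That makes the lack of growth a little discouraging, but continued interference with another metal could block growth without killing. Could dead cells have detached, making area a survival measure after all? Nothing says they do, and walled cysts may well stay stuck after death.

A screen using this assay would inherit the same blindness. It would favour additives that restore growth, including any that simply cancel the chelator, and discard those that preserve arrested cells. I am confident of that, while I really cannot tell whether zinc protects.

The missing observation is cheap. On day five we can gently wash the pilot wells, or a small repeat, into fresh medium and follow counted cells in marked fields, scoring the fraction that enlarge into sporangia before their offspring confuse the count.

I will propose holding the allocation for those few days. If zinc clearly improves recovery and leaves enough cells, the money goes to adhesion work with zinc. If both groups recover well, adhesion work needs no additive. If neither recovers, we fund a screen, scored by recovery after washout instead of coverage.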